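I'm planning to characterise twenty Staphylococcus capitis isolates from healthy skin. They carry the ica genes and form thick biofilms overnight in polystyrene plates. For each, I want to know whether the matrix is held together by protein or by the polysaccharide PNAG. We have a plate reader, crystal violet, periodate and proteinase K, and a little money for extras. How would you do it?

You will be attacking one component at a time and judging its importance by whether the structure falls. Survival is informative only if the attack really destroys that component's ability to hold things together. A polymer can be chemically altered along its length and still work as a rope.

Of your reagents, periodate raises that doubt. In S. epidermidis it can leave PNAG-dependent biofilms intact, probably because it opens sugar rings without severing the chain. If your species behaves similarly, an isolate that needs both materials could yield only to proteinase K and be filed under protein alone. For S. capitis this is just a suspicion, and even with S. epidermidis some labs find no resistance.

So don't take periodate resistance as proof that PNAG is dispensable, and allow "both" as an answer. Spend the money on dispersin B, which cleaves PNAG. Treat washed biofilms with 20 µg/ml for 30 minutes at 30°C, and parallel wells with proteinase K at 100 µg/ml for two hours at 37°C, each against its own buffer. Removal by dispersin B shows PNAG dependence, and removal by both shows a mixed matrix. To settle whether periodate misleads in your species, run it alongside, add an anti-PNAG dot blot, and look for blot-positive isolates that withstand periodate but detach with dispersin B.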